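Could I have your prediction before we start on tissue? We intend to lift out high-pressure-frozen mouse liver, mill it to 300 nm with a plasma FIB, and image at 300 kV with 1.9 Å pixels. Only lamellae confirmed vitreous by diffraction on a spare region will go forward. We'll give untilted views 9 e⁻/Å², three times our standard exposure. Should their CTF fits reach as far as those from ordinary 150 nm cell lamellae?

Crystalline ice is the usual fear with tissue, and your diffraction screen covers it. The doubtful part is the trade you are making, with more illumination to pay for twice the depth. Such a trade works if depth merely dims a signal. If depth also mixes versions of the signal whose peaks fall on each other's troughs, brightness can't buy back what is lost.

Each level of your liver slab has its own defocus, and therefore its own Thon ring spacing. Doubling that range probably makes the rings merge at a coarser resolution. My prediction is that your fits will stop short of those from the cell lamellae, perhaps with quite respectable scores. You might then blame the plasma beam or the lift-out, believing that thickness had been compensated for.

On untilted cell lamellae, dose in the range of about 1–9 e⁻/Å² raises confidence and does little for maximum fitted resolution, which varies with local thickness. That evidence is correlational and comes from a single cell type, so test it on liver before committing your samples. Make a stepped lamella with regions near 300, 220 and 160 nm. Record separate spots on each step at 3 and 9 e⁻/Å², face-on to the lamella, and measure the true thicknesses from tomograms. If the pattern carries over, resolution should improve from step to step and barely differ between doses within a step. Set your final polish to the thickness that delivers the fit you need.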